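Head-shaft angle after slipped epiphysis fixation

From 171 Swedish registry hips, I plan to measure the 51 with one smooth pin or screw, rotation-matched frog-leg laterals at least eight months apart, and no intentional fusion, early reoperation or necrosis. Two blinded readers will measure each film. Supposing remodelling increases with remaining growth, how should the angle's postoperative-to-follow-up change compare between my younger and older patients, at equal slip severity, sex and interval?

The comparison depends on how much growth occurs between the films. As rough estimates, the proximal femoral physis adds a few millimetres a year, and a younger patient may have three or four years of growth left, against a year or less for an older one. Over two years, that could mean 6–8 mm against 1–3 mm. For scale, 2 mm of unequal growth across a 40 mm physis tilts it by about 3°, so differences of several degrees are plausible. Growth running out in older patients is the very effect being tested, and fixation intended to permit growth lets it show.

Time and reading precision could limit the contrast. At eight months both groups may still be growing, so their separation may be only a degree or two, widening with longer follow-up. An error of roughly 3° per reading, averaged over two readers, gives about 3° per change and just under 1° for the difference between two groups of 25. Biological variation and residual rotation will widen that, but should not favour either direction.

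Excluding 120 of 171 hips could shift the age and severity mix, and hence the overall mean. The comparison, however, holds severity, sex and interval equal. To reverse it, selection would have to retain poorly remodelling younger hips or unusually well remodelling older ones within those strata. Exclusions for fixation method, unmatched films and early complications offer no strong route to that. They mainly reduce precision and restrict the conclusion to uncomplicated hips with growth-sparing fixation.

Younger patients should therefore show the larger decrease in head-shaft angle from the postoperative film to follow-up, plausibly by a few degrees. Older patients should show a smaller decrease, approaching none near physeal closure, and the gap should be clearest at the longer intervals.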